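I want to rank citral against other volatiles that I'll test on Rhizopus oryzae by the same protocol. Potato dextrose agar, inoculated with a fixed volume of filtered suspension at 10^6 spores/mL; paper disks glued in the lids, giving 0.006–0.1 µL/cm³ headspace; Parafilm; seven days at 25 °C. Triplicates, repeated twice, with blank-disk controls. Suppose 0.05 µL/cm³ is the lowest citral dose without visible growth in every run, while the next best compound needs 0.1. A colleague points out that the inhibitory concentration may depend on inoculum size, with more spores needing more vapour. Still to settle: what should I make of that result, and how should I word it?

My first thought is that the colleague's mechanism is reasonable, since more spores offer more chances for one to grow out, and so the absolute inhibitory dose could move. But every compound faces the same inoculum. To reverse the ranking, a change in spore load would have to affect citral substantially more than its rival, and nothing here suggests that. It also couldn't undo the comparison at the load tested.

I'd also consider that these doses are liquid added per headspace volume, and some vapour will enter the agar or escape through Parafilm. Those losses differ between compounds, but they belong to performance in this setup, so they only limit claims about intrinsic potency. With twofold steps, the true thresholds could also be closer or further apart than twofold, although the order held in every run.

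I'd therefore accept the ranking and write: "Citral was the most effective volatile tested against R. oryzae, with a minimum inhibitory dose of 0.05 µL/cm³ of headspace (nominal), versus 0.1 for the next best compound, after seven days at 25 °C on potato dextrose agar inoculated with [volume] of 10^6 spores/mL." No inoculum series is needed for that claim.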